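This method is for deleting repressive elements, such as microRNA sites, from an endogenous gene and measuring both expression and phenotype. Editing only a fluorescent knock-in strain can make important elements look dispensable. In C. elegans, deleting both microRNA sites from lin-28 retards development, yet with a C-terminal GFP tag the same deletion causes no apparent defect, despite a four- to fivefold rise in late larval fluorescence. The usual checks miss the problem: the tagged parent looks normal and shows normal protein levels on western blots of early and late larvae.

The tagged strain has slightly less net LIN-28 activity, which shows as higher levels of let-7, a microRNA that LIN-28 directly represses. The tag probably weakens the protein itself, keeping moderate overexpression below the activity needed for a phenotype. However, it also slightly lowers early larval mRNA, and less protein in the decisive cells or stages remains a possibility.

The same design works in either case. Make the identical edit in tagged and untagged animals, keeping both parents as controls. Measure expression as mutant fluorescence relative to the tagged parent, matched for stage and cell type, and base phenotypic conclusions on the untagged lines. The fluorescence ratio describes only the fusion, so confirm by RT-qPCR that the edit changes mRNA similarly in both backgrounds. Also measure a direct target in both parents to look for lost activity, and take even a shift of less than twofold seriously.

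To find out whether a tagged strain can serve for phenotyping, score one moderate allele blind in both backgrounds beside both parents, measuring the protein and its target at the same stage and temperature. The same clear defect in both mutants shows that the tag is adequate for that phenotype with alleles at least that strong, whereas a milder defect in tagged animals indicates masking.

Do not validate a tag with a severe genotype alone. When the site deletion and loss of a parallel repressor together raise LIN-28 fluorescence nearly twentyfold, tagged and untagged animals are equally affected.

Masking is established for C-terminal GFP on LIN-28 with a moderate allele. With other proteins, organisms, tag sizes or tag positions, include the untagged edit anyway when editing is cheap. When a second line is costly, compare a direct target in the parents first, and make the line if the target shifts or the tagged mutant looks normal.

The tagged strain alone is suitable for questions about the fusion's expression and for phenotypes and allele strengths validated as above. Otherwise, edit both backgrounds and score phenotypes in untagged animals.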